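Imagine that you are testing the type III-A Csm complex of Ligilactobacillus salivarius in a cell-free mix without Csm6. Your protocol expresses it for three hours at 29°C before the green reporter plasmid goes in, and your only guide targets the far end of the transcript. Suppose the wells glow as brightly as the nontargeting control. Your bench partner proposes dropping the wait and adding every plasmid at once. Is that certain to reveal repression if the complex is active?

No, although it is the right first move. With this complex, the wait can wipe out repression, for reasons nobody has established. But your late target could fail on either schedule. So put everything in together, and add several guides, including early sites with no anti-tag, meaning no flank that pairs with the crRNA's tag. If the wells stay bright, compare your best candidate with the nontargeting guide under both timings, in triplicate, using one lot of mix. If both fail, withhold your verdict until you have tried more guides and measured cleavage directly.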